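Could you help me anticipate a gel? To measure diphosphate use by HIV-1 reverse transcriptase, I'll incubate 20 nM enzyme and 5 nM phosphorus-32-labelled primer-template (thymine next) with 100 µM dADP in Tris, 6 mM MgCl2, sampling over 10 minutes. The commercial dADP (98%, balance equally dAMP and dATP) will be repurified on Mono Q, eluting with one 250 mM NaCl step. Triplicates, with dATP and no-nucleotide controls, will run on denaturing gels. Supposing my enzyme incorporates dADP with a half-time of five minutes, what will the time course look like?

A five-minute half-time alone would give about 13% extension at one minute, 50% at five and 75% at ten. However, your stock contributes 1 µM dATP before purification, and a single 250 mM NaCl step is likely to elute much of it together with the dADP.

Could that little matter? It is a 200-fold excess over primer, so it will not run out. Reverse transcriptase binds dATP with a dissociation constant in the low micromolar range and incorporates it at tens per second, giving roughly several additions per second at 1 µM. Even removing 90% would leave a reaction taking seconds. Neither control reveals this contamination. To see the diphosphate reaction, use a shallow salt gradient, remove residual dATP with hexokinase and glucose, and verify the cleanup with a dATP-spiked sample.

As planned, expect nearly all extendable primer to be in the +1 band by your first manual time point, followed by a plateau. The gel will resemble the dATP control, with the five-minute dADP reaction hidden.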